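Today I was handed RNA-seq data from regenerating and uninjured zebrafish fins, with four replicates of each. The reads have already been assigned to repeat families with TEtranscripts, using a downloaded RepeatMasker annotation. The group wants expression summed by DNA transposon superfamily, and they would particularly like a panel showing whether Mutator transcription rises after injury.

Zebrafish Mutator makes me pause, as library entries with that name have lacked a matching transposase. My reads get their labels from the annotation, which got them from the library, so every replicate would repeat any misclassification.

Before summing, I'll pull the underlying consensuses, translate all six frames, and see whether they align with independently trusted Mutator proteins at the DDE triad and the conserved stretches around it. Reads from unsupported families will stay under their family names as unconfirmed repeats. If nothing holds up, I'll tell the group "none confirmed", without claiming that zebrafish lacks Mutator.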